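An anatomist marking a landmark on a brain section can pick the same wrong spot every time. I've been reading how this affects atlas alignment: the software is scored by the distance between her marks on section and atlas, so her error gets charged to the algorithm.

Silicone sheets that sample pollutants in tissue have a similar problem. They soak up some fat, which brings its own pollutants, and the whole extract is credited to the silicone. Both numbers come out too large because they are named for one contributor and collect from two.

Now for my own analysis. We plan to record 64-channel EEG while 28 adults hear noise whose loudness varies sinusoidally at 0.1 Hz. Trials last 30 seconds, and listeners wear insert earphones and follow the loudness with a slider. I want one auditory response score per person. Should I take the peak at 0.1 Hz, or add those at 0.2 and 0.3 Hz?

Two things repeat every ten seconds here, the input and the person's report of it. A total over everything with that rhythm will take in both. The harmonic sum is my landmark distance or silicone extract, and rating is my anatomist or fat. I would overstate hearing's share, perhaps with a score that mostly reflects the task.

Fat can be weighed and corrected for, but I have no equivalent weight for rating. What helps is a particular finding, on limited evidence: rating adds power at the harmonics while barely affecting the fundamental.

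So I'll take 0.1 Hz alone, with the high-pass at 0.02 Hz or lower. Rising loudness can also trigger brief responses whose repetition mimics an oscillation, so I'll first remove those with smoothing and a 2-second median filter. My score will be log power at 0.1 Hz minus the mean of its two neighbouring bins. A harmonic gets in only if it persists in runs without rating, and I'll estimate it from those runs. If the cleaned fundamental doesn't exceed zero across listeners, as may well happen with sound, I'll report no reliable response.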